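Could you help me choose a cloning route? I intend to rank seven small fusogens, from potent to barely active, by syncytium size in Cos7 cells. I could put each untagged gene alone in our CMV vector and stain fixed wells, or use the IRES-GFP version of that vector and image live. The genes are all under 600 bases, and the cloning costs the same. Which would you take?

Your ranking extends to the edge of detection, and one route adds an element that the activity doesn't need. Even additions that leave a protein unchanged can erase a faint response while strong responses survive. For you, that could turn the bottom of the ranking into false zeros, making real differences disappear.

Take the first route. IRES-GFP downstream can make a weak, untagged fusogen look inactive in visibly green cells, although the reason hasn't been established. Express each gene alone, check transfection with GFP in neighbouring wells, and include empty vector. Stain nuclei and F-actin, then measure at least 30 syncytia across four wells per construct, averaging two diameters for each. If you later make reporter versions, check any negative against its plain plasmid before you think of tagging it.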